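Dear student,

An absorbent laid on a salmon's skin is meant to collect mucus and give it all back in the centrifuge. Yet medical wipes return too little of the immune protein C5, and gauze too little IgM antibody, probably because the fibres bind them. The fish seems to have less than it does.

Nitrocellulose, in RNA mapping, is meant to catch RNA crosslinked to protein and let the rest through. Some products hold free RNA too, for unknown reasons, and inflate the bound signal. In both cases a trusted solid appears to keep something, so the liquid reads low, and wherever the material ends up reads high. Now to your plan.

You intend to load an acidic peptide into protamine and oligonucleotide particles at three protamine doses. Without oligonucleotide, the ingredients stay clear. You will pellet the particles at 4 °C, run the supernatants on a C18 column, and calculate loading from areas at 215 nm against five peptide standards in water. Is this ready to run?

Your peptide also crosses a large surface, and you are counting on equal recovery from different solutions. Weak contacts can hold back a share that depends on what else is dissolved. Here the HPLC system is your gauze, except that it gets reused, so what one injection loses can surface in the next.

An acidic peptide can linger in this way, particularly when protamine is scarce. Your standards would then lose most, flattening the calibration, overstating free peptide and understating loading.

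With wipes or membranes you could try another product. Here, change the liquid, since even 98% acetonitrile may not clear the system. Protamine helps, possibly by ion pairing. After removing the particles, mix 190 µL of every supernatant and standard with 10 µL of 1.5 mg/mL protamine. The resulting 75 µg/mL is a starting value from limited evidence. Inject your top standard with and without it, following each with a protamine-only blank, and proceed when the blank after the spiked standard shows negligible peptide.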